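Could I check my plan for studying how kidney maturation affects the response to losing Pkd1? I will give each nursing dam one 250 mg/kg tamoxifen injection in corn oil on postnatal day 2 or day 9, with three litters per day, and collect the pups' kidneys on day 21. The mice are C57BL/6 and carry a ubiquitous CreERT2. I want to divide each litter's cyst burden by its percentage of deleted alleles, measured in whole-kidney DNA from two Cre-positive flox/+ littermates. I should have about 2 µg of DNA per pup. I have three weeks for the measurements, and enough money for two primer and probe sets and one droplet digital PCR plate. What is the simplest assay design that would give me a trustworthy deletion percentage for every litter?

With two probe sets, the obvious design is to count a sequence inside the floxed segment against a reference and call the shortfall deletion. But Cre releases that segment as a circle, which can remain in the nucleus and come through our DNA preparation. Any surviving circles would be counted as undeleted alleles. Because the day 2 and day 9 groups differ in subsequent growth and time for circle loss, that error could masquerade as a maturation effect. The wild-type allele would also contribute signal, leaving us measuring a small difference between large numbers.

We avoid both problems by counting the new junction left on the chromosome. With primers outside the two loxP sites, the circle cannot amplify, and the intact alleles should be too long. Our second set can count an ordinary two-copy autosomal reference. Each flox/+ cell has only one deletable allele, so the percentage deleted is 100 × 2 × junction copies ÷ reference copies.

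Could cyst growth inflate that figure? Our heterozygotes should be essentially free of cysts at day 21, so that is unlikely. Milk intake may vary, but two pups per litter will give us some indication of how much. Whole-kidney DNA does include non-tubular cells, so our result is a litter-level index rather than the exact deletion rate in cyst-forming epithelium.

Capacity is comfortable. Six litters × two pups × three wells is 36 wells, and 50 ng per well uses 3 × 50 = 150 ng per pup.

We should therefore run one duplex assay, chromosomal deletion junction against reference, and average the two pups for each litter. As precautions, we should include Cre-negative flox/+ DNA to confirm that intact alleles give no signal, and use a few spare wells' worth of DNA to check for a single junction product by ordinary PCR before committing the plate. I am fairly confident this will give comparable whole-kidney percentages at both ages within the three weeks.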